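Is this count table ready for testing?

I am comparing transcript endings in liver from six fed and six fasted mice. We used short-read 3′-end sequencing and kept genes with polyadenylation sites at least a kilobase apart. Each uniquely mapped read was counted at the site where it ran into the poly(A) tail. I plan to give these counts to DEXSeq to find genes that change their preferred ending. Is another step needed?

Go ahead with those counts, grouping sites by gene. Trouble arises when reads fit several isoforms and counts must be estimated. Dividing by resampling overdispersion then helps gene-level DEXSeq, edgeR and limma, although it hurts satuRn and does little for DRIMSeq. Each of your reads marks exactly one site, so that added variance is absent and no division is needed. Reports on these tools' error control are mixed, so check that shuffling the diet labels, with groups evenly mixed, yields few hits.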